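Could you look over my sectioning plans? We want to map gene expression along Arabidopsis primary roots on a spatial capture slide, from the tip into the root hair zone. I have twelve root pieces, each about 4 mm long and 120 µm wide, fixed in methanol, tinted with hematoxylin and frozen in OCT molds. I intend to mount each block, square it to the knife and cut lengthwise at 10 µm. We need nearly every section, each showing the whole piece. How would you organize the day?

Transfer each root out of its mold and onto a layer of OCT that you have already cut flat on the cryostat chuck. That surface is parallel to the cutting plane, so a root resting on it is too.

Squaring a molded block only aligns its outside, and the root may have frozen sloping or curved within. For diameter d, length L, tilt θ and section thickness t, expect about (d − L tan θ)/t complete sections. Your roots allow about 12 when level, five at 1° and none at 1.7°.

1. Freeze plain OCT on the chuck. Section it until the knife sweeps an unbroken area larger than the root.
2. Lock the head angle and mark the chuck's rotation. Everything depends on keeping both.
3. Follow the stain to free a root from its block, keeping it cold. Remove all the old OCT you can, since a lump underneath would prop up one end.
4. Lay the root down so that it touches from tip to base. If it arches, let it soften just enough to settle.
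5. Add a little chilled OCT and freeze at once, without melting the layer below.
6. Retract the head, return the chuck to its mark and let the temperature equilibrate.
7. Advance at 10 µm and collect from the first hint of tissue. Sections can share a capture area, but overlapping OCT can stop them attaching.

The tip and base should appear within a few cuts of each other. A short patch that moves along the root means it slopes, while disconnected patches suggest an arch.

Practice on spare roots first. Evidence that this handling spares RNA is limited and may not carry over to plants, so compare RNA integrity in transferred and untransferred roots, pooling sections from two or three per extraction.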